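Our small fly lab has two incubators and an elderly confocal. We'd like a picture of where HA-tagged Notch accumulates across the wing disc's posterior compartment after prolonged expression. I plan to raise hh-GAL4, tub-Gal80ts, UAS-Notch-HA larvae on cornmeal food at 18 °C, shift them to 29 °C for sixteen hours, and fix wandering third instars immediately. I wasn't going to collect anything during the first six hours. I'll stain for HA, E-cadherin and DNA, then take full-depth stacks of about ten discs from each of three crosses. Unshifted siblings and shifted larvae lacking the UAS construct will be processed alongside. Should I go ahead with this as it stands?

The goal is a map of accumulated Notch-HA at one late time. After the shift to 29 °C, Gal80ts repression takes several hours to lift, and the protein must then be made and trafficked. Sixteen hours leaves roughly ten or more for accumulation, and immediate fixation leaves no opportunity for repression to resume. Samples from the first six hours would describe onset, which is not the question.

The microscope registers antibody fluorescence, so the next step is to consider what else could light up the posterior compartment. Nonspecific binding and autofluorescence, including any caused by warming, would appear in the shifted larvae lacking the construct. Protein that leaked through at 18 °C would appear in the unshifted siblings. The anterior compartment supplies a further background reference within every disc. Peripodial cells also express hh-GAL4 and could be mistaken for apical signal in a projection, but full-depth stacks with E-cadherin and DNA allow the two layers to be separated.

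A dark region could reflect poor antibody penetration or loss of light with depth, particularly on an older confocal. Wing discs are thin enough for routine whole-mount imaging, however, and the other two channels give a useful indication of where staining or detection fades. About thirty discs from three crosses should distinguish a recurring pattern from a fold or mounting accident.

Finally, HA marks both intact receptor and any fragment retaining the tag, and overexpressed Notch may build up in the secretory pathway or endosomes. That would matter for a claim about endogenous Notch or receptor activity. Here the stated subject is where the tagged protein accumulates after prolonged expression, so those pools belong in the picture.

There is little risk of this design giving a misleading answer to that question, and the experiment should go ahead as it stands.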